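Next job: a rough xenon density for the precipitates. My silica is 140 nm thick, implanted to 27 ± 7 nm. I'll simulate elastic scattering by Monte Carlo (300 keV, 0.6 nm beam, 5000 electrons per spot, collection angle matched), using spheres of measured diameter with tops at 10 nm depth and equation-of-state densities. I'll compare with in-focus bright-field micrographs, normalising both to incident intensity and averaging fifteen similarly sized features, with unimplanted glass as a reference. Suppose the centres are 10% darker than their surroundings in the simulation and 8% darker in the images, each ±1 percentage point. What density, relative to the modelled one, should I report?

I should report roughly 0.9 times the modelled density, with an uncertainty of about 0.1, and describe it as consistent with the equation-of-state value. The contrasts differ by 2 percentage points against a combined uncertainty of about 1.4, which does not establish a deficit.

The contrast ratio is 0.80 ± 0.13, but contrast measures xenon's scattering in excess of the silica it replaces. If the modelled xenon scatters roughly two to three times as strongly per unit length, a 20% drop in that excess needs only a 10–13% drop in density. Repeating the simulation at 0.8 and 0.9 times the density will give the conversion for my collection angle.

The individual depths are unknown, so could fixing the tops at 10 nm distort the comparison? In-focus bright-field attenuation depends mainly on the total material along the beam, and moving a buried sphere up or down leaves that unchanged. Depth enters through beam spreading, but the implantation profile confines most precipitates to within about 10–15 nm of the mean. At 300 keV, a typical deflection of roughly 10–20 mrad over that distance moves an electron only 0.1–0.3 nm sideways. That is smaller than the simulated beam and negligible at the centre of a precipitate several nanometres across. The single assumed depth is adequate for this estimate.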